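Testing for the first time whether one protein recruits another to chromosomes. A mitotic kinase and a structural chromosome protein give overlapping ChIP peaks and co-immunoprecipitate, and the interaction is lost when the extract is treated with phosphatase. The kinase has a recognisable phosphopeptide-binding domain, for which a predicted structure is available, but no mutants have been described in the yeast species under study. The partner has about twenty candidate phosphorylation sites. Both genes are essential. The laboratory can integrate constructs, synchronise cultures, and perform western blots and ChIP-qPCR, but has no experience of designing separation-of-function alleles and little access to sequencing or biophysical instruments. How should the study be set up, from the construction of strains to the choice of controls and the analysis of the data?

Start by mutating the kinase's phosphopeptide-binding pocket, which is easier than tackling twenty sites. Superimpose the predicted structure on a peptide-bound homologue and choose two or three conserved phosphate-contacting residues. For a polo kinase, also make an allele that disrupts the peptide-binding cleft, equivalent to budding yeast Cdc5 W517F/V518A/L530A. Mutating only the phosphate-contacting pair (H641A/K643M) leaves much of Cdc5 on chromosomal cohesin, making docking look partly dispensable. That pair may suffice in your system, so compare both alleles by ChIP.

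Integrate tagged wild-type and mutant copies at the same locus under the native promoter, keeping the untagged endogenous gene so that cells survive. Check expression by western blot, since cleft substitutions could destabilise the protein, and loss of binding by co-immunoprecipitation. Separately, put an auxin-inducible degron on the partner, starting with 0.5 to 1 mM auxin for an hour.

Arrest cells in mitosis, confirm equal arrest, and perform ChIP-qPCR for both proteins at three or four shared peaks and two unbound sites. Include untagged and auxin-treated, degron-free controls. Recruitment predicts that both pocket mutation and partner depletion reduce kinase binding, whereas depleting the kinase leaves the partner bound.

Begin with three or four independent cultures, processing strains side by side. Calculate percent input and compare log values paired by day, averaging technical replicates first.

The pocket mutant will lose other partners too, and depletion may disturb chromosome structure, so the decisive test is a partner docking mutant. Prioritise conserved sites matching the domain's consensus in disordered regions, or map binding with fragments. Then seek an alanine mutant that still binds chromosomes but fails to recruit the kinase.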